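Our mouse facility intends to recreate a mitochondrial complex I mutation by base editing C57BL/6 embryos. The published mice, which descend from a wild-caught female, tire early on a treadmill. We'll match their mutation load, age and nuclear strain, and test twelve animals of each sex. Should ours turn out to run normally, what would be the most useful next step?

One thing remains unmatched: the rest of the DNA molecule that carries the mutation. Variants that cause no trouble on their own can decide whether a neighbouring mutation does, and they stay with it through any amount of backcrossing.

The wild founder may have contributed such a variant, which your embryos would lack. Normal running could then lead you to dismiss a real disease allele. I can't say that this happens with your mutation, but it does in Drosophila, where CoI T300I kills at 29 °C only with leucine at CoIII 109. The proline in most fly stocks rescues it.

I would compare the complete mitochondrial coding region of your colony with that of the published mice, ideally before editing anything. If they differ, obtain unmutated females from the original maternal lineage, or the closest match, and edit their embryos. Breed through daughters, using C57BL/6 sires, and keep unedited controls for each mtDNA type. Then run a small group at equal mutation loads. If the surrounding mtDNA matters, fatigue should return only in mutants of the matched lineage.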